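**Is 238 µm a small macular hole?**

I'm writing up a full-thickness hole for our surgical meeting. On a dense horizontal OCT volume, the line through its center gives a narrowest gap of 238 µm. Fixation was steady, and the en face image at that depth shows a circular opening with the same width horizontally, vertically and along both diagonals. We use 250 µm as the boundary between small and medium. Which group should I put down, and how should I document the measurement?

**Best answer**

Put it down as small, and keep the value at 238 µm.

A horizontal reading just below a boundary deserves suspicion when the hole is oval or its shape is unknown. The minimum linear diameter is the tightest gap within the widest meridian, so a horizontal line reads short if the hole is longer in some other direction. Widely spaced lines can also skip the center. Your en face image shows a circle at the level of the waist, however, and your line passes through its middle. Every meridian would give essentially the same answer.

The ordinary procedure is all you need:

1. Open the central section in the 1:1 µm display, so that the anatomy is not stretched vertically.
2. Place the calipers where the two walls come closest, keeping the line parallel to the pigment epithelium and clear of any operculum. If that is how you obtained 238 µm, this part is done.
3. Note the shape. The perpendicular width divided by the widest width is about one in your case. Save the en face image beside the caliper image.
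4. Compare the unadjusted value with your 250 µm boundary.
5. Report the value, scan mode and group together: "The minimum linear diameter is 238 µm on a dense horizontal volume. The hole is round and is classed as small."

Normal caliper variation still applies. Even an experienced reader's repeat measurements can differ by a couple of dozen microns, which is a good reason to show the number alongside the label. To learn your own repeatability, remeasure a set of scans weeks later with the first values hidden, plot differences against means, and double the standard deviation of the differences. That scatter runs in both directions, so it gives you no reason to move this hole up a group.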